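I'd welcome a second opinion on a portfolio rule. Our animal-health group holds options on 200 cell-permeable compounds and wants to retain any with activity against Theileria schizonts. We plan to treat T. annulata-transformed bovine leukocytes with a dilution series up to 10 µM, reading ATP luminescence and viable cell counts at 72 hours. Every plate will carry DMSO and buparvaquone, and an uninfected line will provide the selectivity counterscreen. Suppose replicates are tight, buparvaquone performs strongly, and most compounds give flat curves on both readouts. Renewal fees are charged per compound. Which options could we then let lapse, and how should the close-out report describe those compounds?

Both readouts essentially measure the bovine cell. That is a reasonable proxy, because transformation depends on the living schizont, and killing it stops host proliferation. Tight replicates make noise an unlikely explanation for flat curves, cell counts guard against luciferase interference, and permeability makes poor access less worrying. The uninfected line helps interpret hits but says little about negatives.

What happens, though, to a schizont that stops growing without dying? It could keep supplying the signals that sustain its host. The host would keep dividing, sharing a shrinking parasite between daughters, and eventually producing some with none. Seventy-two hours allows only about three or four divisions, and a schizont starts with many nuclei. Parasite load per cell could therefore fall substantially while ATP and counts stay normal. Compounds acting on the apicoplast might likewise show their effect only after further divisions.

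Does buparvaquone exclude this? It hits parasite respiration and shuts down transformation fairly quickly, so it shows that the assay detects that kind of injury. It doesn't establish sensitivity to a block in parasite replication. Agreement between the two readouts doesn't help either, since they share the blind spot.

I expect most flat compounds really are inactive, but the aim is to retain any with activity, and I see a substantial risk that this rule would discard slow or parasite-static ones. I would let no option lapse on these curves alone. I would retest the flat compounds at 10 µM for about a week, with passaging and fresh compound, and image schizont nuclei per cell and the infected fraction against DMSO. One concentration keeps this to a few plates. Options can lapse where parasite burden and host growth both remain unchanged.

Until then, the report should say "no effect on infected host cell ATP or number at up to 10 µM over 72 hours; direct antischizont activity undetermined." Only retested negatives should read "no antischizont activity detected under the conditions tested."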